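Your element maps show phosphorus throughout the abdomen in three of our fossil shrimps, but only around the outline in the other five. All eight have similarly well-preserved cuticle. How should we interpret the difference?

The likeliest reading is three carcasses with phosphatised muscle and five moults, with phosphorus confined to the cuticle. However, carcasses that decayed before mineralising can also look empty, so absent muscle indicates a moult only if those beds routinely preserve it. Good cuticle, even finely laminated, can occur in either.

1. Check the five for a missing carapace with the sternum, limbs and abdomen still joined, which supports moulting given quiet water and rapid covering. Decay typically loosens the carapace, then separates the whole cephalothorax from the abdomen. Gut contents indicate a carcass.
2. Examine the three by SEM for muscle fibres, since flattened cuticle can also give a continuous phosphorus signal.
3. Inspect the counterparts, because the abdominal fill may have stayed on the other half.

Until then, report three probable carcasses and five specimens with no detected soft tissue.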